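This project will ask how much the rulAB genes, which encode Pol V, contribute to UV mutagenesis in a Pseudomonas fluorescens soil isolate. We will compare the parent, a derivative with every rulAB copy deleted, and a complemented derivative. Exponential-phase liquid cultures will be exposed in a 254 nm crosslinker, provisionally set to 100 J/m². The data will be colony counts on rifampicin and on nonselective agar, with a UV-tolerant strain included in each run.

**Analysis plan**

**Dose.** We will add 5 J/m² for all three genotypes. In growing P. fluorescens, 100 J/m² understates or hides mutagenesis, even in a strain with several rulAB operons. Parent and deletion could then look equally inactive, and we would wrongly dismiss the genes. The tolerant strain offers no protection against this error, as it responds at the high dose anyway.

**Cultures.** At least three independent cultures per genotype will be grown at 30°C in M9 with glucose and casamino acids to an OD580 of 0.6 to 0.8. Each will supply 11 ml portions, in 100-mm dishes, for 0, 5 and 100 J/m². Reference strains with and without Pol V will receive all three treatments. We will verify the delivered doses with a radiometer.

**Counts.** Survival will be measured directly after exposure. Aliquots of 1.6 ml will regrow overnight at 180 rpm. We will then determine viable counts and spread 500 μl on LB with 100 μg/ml rifampicin, using 100 μl where crowded, for counting at 72 hours.

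**Calculation.** Mutant frequency will be resistant cells per ml over viable cells per ml. Each exposed frequency will be divided by its own culture's unexposed frequency, and genotypes will be compared separately at each dose.

**Interpretation.** A shortfall at 100 J/m² could reflect either the death of too many would-be mutants or reduced mutagenesis in badly damaged survivors, and we favour neither account. Low-dose mutations in this species probably come from Pol V or from ImuC, another error-prone polymerase, so the deletion strain may retain a response.

**Decision.** If the parent is flat at both doses while the references perform properly, we will explore further doses before comparing genotypes. We will credit Pol V only if deletion reduces induction, and complementation restores it, at a dose where the parent clearly responds.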